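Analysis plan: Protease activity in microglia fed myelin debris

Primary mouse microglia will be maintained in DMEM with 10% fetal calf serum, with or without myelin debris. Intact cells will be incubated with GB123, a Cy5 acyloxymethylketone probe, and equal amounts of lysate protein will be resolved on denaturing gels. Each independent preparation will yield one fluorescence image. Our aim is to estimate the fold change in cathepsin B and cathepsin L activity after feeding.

The outcome will be the background-corrected intensity of each validated cathepsin band, expressed as fed divided by unfed. We will not use total lane fluorescence, because this probe can label serum albumin independently of its warhead, and denaturation does not remove that signal.

Both conditions will receive 50 µM JPM-OEt or 0.1% DMSO for one hour, followed by four hours with 1 µM GB123 or the nonreactive amide GB125. A band will qualify only if it is suppressed by inhibitor and absent with GB125. We expect qualifying bands between about 24 and 35 kDa.

We also anticipate strong, inhibitor-resistant fluorescence near 66 kDa with both compounds. It will be recorded separately and will not be grounds for rejecting a gel. Any GB125 labeling at cathepsin sizes will be investigated before scoring.

Quenched GB119 should give only faint albumin labeling, but will remain a fallback because it may miss cathepsin B. These expectations rest on limited qualitative evidence, so we will confirm the control pattern on our first gel.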